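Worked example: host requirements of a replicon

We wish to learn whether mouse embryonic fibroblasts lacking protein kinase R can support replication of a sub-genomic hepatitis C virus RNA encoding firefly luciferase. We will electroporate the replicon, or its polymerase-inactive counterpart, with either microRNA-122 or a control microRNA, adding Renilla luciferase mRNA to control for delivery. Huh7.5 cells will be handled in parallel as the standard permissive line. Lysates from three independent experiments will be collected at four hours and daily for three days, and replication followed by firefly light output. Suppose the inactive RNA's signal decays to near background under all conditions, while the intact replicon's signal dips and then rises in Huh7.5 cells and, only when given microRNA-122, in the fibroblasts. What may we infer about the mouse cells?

Let's put the timescales side by side. At four hours, light comes mainly from translation of input RNA. Firefly luciferase has a cellular half-life of roughly three to four hours, and the input RNA probably decays over several hours too. Even with a generous effective half-life of eight hours, we get about nine halvings in three days, or a roughly 500-fold fall. That fits the inactive control, whereas a dip followed by a rise needs a renewed source of signal.

Could microRNA-122 supply that just by stabilising the RNA or improving translation? It can do both, but the inactive RNA receives the same help and still fades. To explain the rise, translation per remaining molecule would have to climb by orders of magnitude, and only when the polymerase works. That is implausible. Cell growth cannot explain it either, because division alone makes no new replicon RNA.

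We should also ask whether light tracks RNA equally in both cell types. Translation and protein turnover could differ severalfold, and early Renilla readings won't fully correct that. This limits comparisons of absolute efficiency, but cannot create a polymerase-dependent rebound within one line.

We may infer that these PKR-deficient mouse fibroblasts support replication of the sub-genomic HCV RNA when supplied with microRNA-122. They provide the other host factors needed, and microRNA-122 is limiting for detectable replication under these conditions. Whether losing PKR is necessary would take a matched PKR-positive comparison, and the replicon does not test viral entry or particle production.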